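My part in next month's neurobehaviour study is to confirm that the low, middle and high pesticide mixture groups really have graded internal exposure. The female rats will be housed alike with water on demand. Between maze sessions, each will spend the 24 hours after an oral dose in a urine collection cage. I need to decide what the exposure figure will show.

I should start by plotting ng/mL for each group. Turning daily concentrations into amounts buys most polar pesticide metabolites very little dose fit in rats housed alike, and the remaining analytes reportedly suffer.

I will still graph urine volume by dose, showing both measures if it shifts. If it is level, I will regress log concentration on log volume after removing group means from both. Only a slope clearly under −0.5, meaning less log-scale scatter after conversion, would send me to amount. Otherwise, the figure will show concentrations and how well adjacent groups separate.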